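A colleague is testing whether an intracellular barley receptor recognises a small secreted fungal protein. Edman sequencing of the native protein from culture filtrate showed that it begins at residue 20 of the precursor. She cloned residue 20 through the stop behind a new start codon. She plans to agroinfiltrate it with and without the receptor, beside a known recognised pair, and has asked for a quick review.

The design is sound. Staggered truncations are useful when a cleavage site is only predicted, especially if it is unusually distant or disputed, because the cut may remove mature residues needed for recognition. Here the start of the secreted protein was measured directly, and her construct retains every residue from that point onward. There is no guessed boundary to bracket. She should go ahead with the construct and controls as planned, repeat the infiltrations on independent plants, and read consistent necrosis that requires the receptor as evidence of recognition.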